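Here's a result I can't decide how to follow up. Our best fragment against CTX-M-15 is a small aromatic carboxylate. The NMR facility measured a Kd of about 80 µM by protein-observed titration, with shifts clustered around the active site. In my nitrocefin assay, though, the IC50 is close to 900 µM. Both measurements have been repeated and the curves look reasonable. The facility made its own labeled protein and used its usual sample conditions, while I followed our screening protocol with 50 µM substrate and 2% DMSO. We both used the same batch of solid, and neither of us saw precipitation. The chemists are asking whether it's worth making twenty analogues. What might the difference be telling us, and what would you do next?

The fragment probably binds well, with substrate competition and buffer differences explaining the gap. For competitive inhibition, IC50 = Ki(1 + [S]/Km), so competition alone would require a Km near 5 µM. Tens of micromolar is more typical, explaining only two- to threefold.

1. Measure Km and Ki together, crossing 10 to 200 µM nitrocefin with 0 to 2 mM fragment.
2. Repeat the IC50 in the facility's buffer, matching buffer concentration and DMSO. Higher pH, salt or BSA can weaken a carboxylate's apparent binding. Phosphate and HEPES both moderately inhibit the related CTX-M-14 and might compete here too, so also try 10 mM buffer at matched ionic strength. Check that the fragment doesn't shift the pH.
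3. If the gap persists, assay their protein and request a titration in your buffer.

I'd approve five or six analogues now, and the rest once you confirm competitive inhibition with a Ki of a few hundred micromolar or better.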